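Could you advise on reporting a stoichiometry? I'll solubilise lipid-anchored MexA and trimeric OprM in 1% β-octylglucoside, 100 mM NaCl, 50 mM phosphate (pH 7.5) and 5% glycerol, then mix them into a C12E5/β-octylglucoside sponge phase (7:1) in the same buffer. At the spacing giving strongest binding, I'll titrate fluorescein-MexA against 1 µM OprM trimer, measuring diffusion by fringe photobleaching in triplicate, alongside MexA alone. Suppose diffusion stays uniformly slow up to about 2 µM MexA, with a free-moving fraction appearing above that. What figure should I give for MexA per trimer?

Let's work out what the break means. While OprM has vacant sites, added MexA binds and moves slowly. Once they fill, extra MexA moves like our MexA-only control. The break therefore gives 2 µM bound MexA per 1 µM trimer.

Could weak binding fool us? If the dissociation constant were comparable to these concentrations, we would have appreciable free MexA from the start, seen as a fast component or a gradually rising average diffusion coefficient. A flat, slow plateau followed by a distinct free fraction argues for saturation.

Could random insertion hide half the OprM and make us undercount twofold? That can happen in vesicles, but a sponge bilayer separates two equivalent water networks, and we mix both proteins throughout. Each network gets about half the MexA and half the OprM periplasmic domains, so the ratio is preserved and we need no correction.

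We should report about two MexA molecules per OprM trimer, at pH 7.5 and this bilayer spacing, based on the stated protein concentrations. That describes this two-protein complex under these conditions. The complete pump, with MexB present, contains six MexA, but that is no reason to adjust our figure.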